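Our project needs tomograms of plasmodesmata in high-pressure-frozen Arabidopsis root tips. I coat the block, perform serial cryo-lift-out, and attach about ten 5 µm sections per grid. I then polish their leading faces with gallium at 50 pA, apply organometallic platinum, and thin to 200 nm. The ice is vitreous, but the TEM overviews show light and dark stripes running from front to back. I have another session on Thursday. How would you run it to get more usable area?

On Thursday, add a short platinum deposition between attaching the sections and polishing them. That change matters more than the polishing current.

Your stripes sound like curtaining, which arises when gaps in the front coating let the beam mill unevenly. Although you coated the block, every section cut from it has a naked top. The polishing beam passes through that top first and is thought to print its roughness into the face, even at 50 pA. Your protective layer then inherits the grooves.

Begin by attaching all the sections securely. Orient the grid at right angles to the gas injector and give the tops roughly 20 seconds of organometallic platinum.

Next, set the grid at right angles to the ion beam and polish each face through the new cap. Choose a cleaning cross-section at 30 kV with a depth setting of roughly 4 µm. A current of 1 nA is gentle enough. Look at the face afterward, and if it is furrowed, suspect the cap first.

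Tilt back to the milling angle, near 10°, and give the polished faces roughly 60 seconds of platinum. Reduce the thickness in stages: 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA, and 500 nm at 0.1 nA. Make the last passes at 50 pA, overtilting by 0.4–0.8° to thin the back, and stop at 150–200 nm.

Injectors deposit at different rates, so use a trial section to find times that leave some cap after polishing and some front layer after thinning. The benefit has not been quantified, and reports from other groups are mixed. Judge it by comparing your new overviews with the old ones. You want a platinum band without voids and fewer stripes. If stripes still start at breaks in the band, revisit the polish and both coatings.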